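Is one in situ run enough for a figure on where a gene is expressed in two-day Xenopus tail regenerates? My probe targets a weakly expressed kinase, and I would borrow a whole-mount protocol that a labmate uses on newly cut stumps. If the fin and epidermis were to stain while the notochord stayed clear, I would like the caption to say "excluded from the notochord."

**Best answer:** That caption needs another control. Qualitative evidence indicates that a protocol suited to new stumps can overlook scarce notochord RNA once the wound closes. Fix your regenerates, slice the tips off half, and hybridize both sets with antisense and sense probes. Add new stumps to verify the run, and disregard color that sense also produces. If both sets stay pale, try developing longer, then write "not detected" if nothing appears. If specific notochord signal appears in either set, drop "excluded" and show that set in your figure.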